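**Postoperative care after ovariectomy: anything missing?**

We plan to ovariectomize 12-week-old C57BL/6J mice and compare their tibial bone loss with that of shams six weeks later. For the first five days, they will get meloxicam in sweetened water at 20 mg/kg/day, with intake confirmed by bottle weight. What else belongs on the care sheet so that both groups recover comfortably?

**Best answer:** Change the analgesic. Even in healthy C57BL/6J mice, that course inflames the stomach and small intestine. Females fare worst: despite fluids, expect about a quarter to lose 10–20% of their weight and around a tenth to reach humane endpoints. Its safety after surgery is unknown.

Correct intake also won't keep plasma levels up. By late in the light phase, they drop below the therapeutic range estimated from dogs and cats, although whether pain returns then is unsettled.

Ask your veterinarian to pilot carprofen in water. Its levels are steadier, but better pain relief has yet to be shown. Weigh the mice daily and, after day one, measure plasma drug in a few at lights-on and lights-off. Score pain and examine the gut, since normal weight can hide lesions. Revise the regimen if evening levels are low or weight falls markedly.

Don't substitute repeated meloxicam injections, which can ulcerate the stomach or kill at 10–20 mg/kg. One 5 mg/kg subcutaneous dose holds levels for six hours at most and can be inadequate for abdominal surgery. Validate carprofen, with rescue analgesia available, before starting the bone cohort.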